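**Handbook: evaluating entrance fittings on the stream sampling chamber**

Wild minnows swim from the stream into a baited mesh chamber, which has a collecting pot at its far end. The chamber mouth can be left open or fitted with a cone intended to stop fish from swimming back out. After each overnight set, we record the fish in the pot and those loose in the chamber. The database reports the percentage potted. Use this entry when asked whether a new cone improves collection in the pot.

1. **Retrieve the raw numbers first.** List potted fish (P), loose fish (L) and P+L per set for each fitting and species. A cone may deter fish from entering, and a drop in L can add roughly 20 points to the percentage while P stays level or slips. Swapping cones between chambers cannot rule this out.

2. **Calculate cone-to-open ratios for all three counts.** Allow for chamber, position and date, and include confidence intervals. Give the ratio for P the most weight, since it says whether the pot collected more fish.

3. **Find what moved the percentage.** Using pooled counts, the odds ratio for being potted equals the P ratio divided by the L ratio. Doubling P and halving L therefore look identical in the database, although only one supplies extra fish.

4. **Let the counts choose the conclusion.** When P rises and the total is sustained, redirection into the pot is credible. When P is level or down and L falls, record that fewer loose fish explain the percentage and that no collection gain was shown. A reduced total despite a harder exit points toward deterred entry, but label this as possible, because arrivals were not watched. If the counts are lost, state that the percentage cannot establish improvement.

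5. **Inspect any score expressed against a control chamber.** Fitting cones to the controls changes that denominator too, so equal pot catches can earn very different scores.

6. **Quote performance for the fitting used in routine sampling.** That is what users will experience. Mention that fish which left uncounted are excluded.

7. **Confirm the effect on this equipment.** The concern rests on short mosquito hut trials, and other laboratories report varied outcomes. Repeat the comparison if intervals are broad, and film the mouth if entry matters. Deterred entry is not an issue when you place a known number of fish inside.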